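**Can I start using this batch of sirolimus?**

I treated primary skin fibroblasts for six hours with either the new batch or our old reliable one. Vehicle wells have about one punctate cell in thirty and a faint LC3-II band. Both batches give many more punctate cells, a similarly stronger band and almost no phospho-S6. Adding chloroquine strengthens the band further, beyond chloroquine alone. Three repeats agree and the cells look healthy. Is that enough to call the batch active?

**Best answer:** A hasty verdict from LC3 can condemn a good batch when the cells already have high autophagic flux. In some carcinoma cultures, a large share of untreated cells are punctate, and an active inhibitor can clear autophagosomes faster than it adds them. The signal then drops, and you would need to show that chloroquine prevents the drop.

Your vehicle wells have only about 3% punctate cells and a faint band, so that concern does not apply. An increase is the expected response from such a low baseline, and your reliable batch confirms it at your dose and time.

So yes, accept the batch on the ordinary reading. Record the punctate percentage and LC3-II normalised to your loading control, each as a ratio to vehicle, beside the old batch's values. The loss of phospho-S6 supports mTOR inhibition, while the extra LC3-II over chloroquine alone supports increased formation.

This shows activity at the concentration you used. If you also need to claim equal potency, compare dilution series of both batches by phospho-S6.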